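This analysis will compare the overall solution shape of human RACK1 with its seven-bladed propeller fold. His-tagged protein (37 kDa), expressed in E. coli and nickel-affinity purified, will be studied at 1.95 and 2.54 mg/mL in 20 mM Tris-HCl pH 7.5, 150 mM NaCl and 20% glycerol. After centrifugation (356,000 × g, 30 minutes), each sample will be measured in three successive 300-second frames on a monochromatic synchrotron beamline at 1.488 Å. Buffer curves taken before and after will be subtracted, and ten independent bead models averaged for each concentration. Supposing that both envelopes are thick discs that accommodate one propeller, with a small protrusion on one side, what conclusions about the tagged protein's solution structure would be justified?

Let's follow a RACK1 molecule to the beam. It leaves the nickel column and waits in near-neutral saline with glycerol, which favours the folded state. It may meet neighbours and stick, but the half-hour spin removes large aggregates while moving monomers only about a millimetre. Small oligomers survive, so could our protrusion be a trace of dimer? It could contribute, but a substantial population would lengthen the distance distribution and inflate the volume beyond one propeller. Our two concentrations are too close to test association strongly, so we should check the scattering-derived mass.

Next, our molecule spends fifteen minutes under X-rays, and we might fear that radicals will cross-link it. However, glycerol at over 2 M, helped by Tris, intercepts most hydroxyl radicals before they reach protein at roughly 60 µM. Five-minute frames also suggest a modest flux. Damage sufficient to reshape the envelope should appear as rising low-angle intensity across the three frames, and would hardly leave a compact, single-propeller disc. We compare frames before averaging, but expect the molecule to remain intact.

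Provided the Guinier regions are linear and the models fit, we can conclude that tagged RACK1 is predominantly a compact, oblate monomer in this buffer, consistent with its propeller fold. We can strengthen that by fitting the curve calculated from the atomic structure. We cannot count seven blades at this resolution. The protrusion could be the tag, a loop or a modelling feature, and assigning it to the tag would require comparison with cleaved protein.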